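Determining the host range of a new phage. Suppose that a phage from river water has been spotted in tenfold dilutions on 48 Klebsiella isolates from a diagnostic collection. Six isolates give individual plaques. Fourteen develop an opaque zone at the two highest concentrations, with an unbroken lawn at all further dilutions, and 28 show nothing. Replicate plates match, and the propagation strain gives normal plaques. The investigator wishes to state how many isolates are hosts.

Before classifying the fourteen zone-only isolates, measure whether the phage titre rises when it is grown with each in broth. A plaque appears only if successive infections spread through the agar before the lawn matures, and a phage may fail at this while still releasing progeny. Yet lysis from without, abortive infection, depolymerases and bacteriocins can leave the same zone without any progeny. Matching replicates and a good propagation control cannot separate these explanations.

Record each plate result as plaques, zone only or no effect, and calculate efficiency of plating only for countable plaques. Grow each zone-only isolate to exponential phase, add about 0.1 phage per cell and measure the starting titre. The dose is kept low so that the inoculum neither lyses many cells from without nor conceals new phage. Prepare three controls: phage in cell-free medium, phage with its propagation strain, and each isolate alone to detect resident phages.

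Shake for 24 hours at 37 °C, remove the cells and titrate on the propagation strain. Then calculate:

Titre change = log10(final titre / starting titre)

Perform at least two independent experiments, each in duplicate. Accept a reproducible increase that exceeds both titration error and any change in the cell-free control, repeating borderline results. Report each isolate as "amplified in broth without forming plaques" or "no amplification detected under these conditions". The host range comprises the six plaque-forming isolates plus those that amplified, with the assay stated for each. Without broth data, report the fourteen as undetermined.

A minority of such isolates, perhaps a fifth, may prove to be hosts, and rises can exceed a thousandfold. The evidence for that proportion is narrow, so only testing will give the figure for this collection. Amplification also does not show that the phage suppresses bacterial growth, which requires separate killing curves.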